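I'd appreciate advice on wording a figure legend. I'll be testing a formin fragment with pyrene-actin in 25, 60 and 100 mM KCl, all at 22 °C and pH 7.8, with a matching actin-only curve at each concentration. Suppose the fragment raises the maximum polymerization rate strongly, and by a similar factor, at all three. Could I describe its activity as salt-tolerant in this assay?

Yes, you could. A salt series needs a second look when activity disappears and someone concludes that the protein cannot work under cell-like conditions. Activated talin and vinculin, for example, stop nucleating by 75 mM KCl at 20 °C and pH 7.8, but strongly stimulate polymerization in 100 mM at 37 °C and pH 7.0. A loss like that calls for a retest with temperature, pH and salt set together.

In the outcome you describe, the fragment remains strongly active at your highest concentration. There is no negative to misinterpret, and your claim needs no warm retest.

Analyse the curves in the normal way. Take the steepest slope of each, and divide the value with formin by the actin-only value at the same KCl concentration. Plot those ratios against KCl, and show the underlying rates as well. Then write the legend as you intended, saying that stimulation of actin assembly is salt-tolerant up to 100 mM KCl at 22 °C and pH 7.8.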